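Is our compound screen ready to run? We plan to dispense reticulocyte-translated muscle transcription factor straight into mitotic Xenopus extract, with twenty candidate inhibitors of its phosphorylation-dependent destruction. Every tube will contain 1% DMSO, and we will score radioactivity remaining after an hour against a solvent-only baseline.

Your reporter is made by a mixture with other catalytic abilities, and those can generate lookalike products. RNA library preparation similarly produces false tags containing primer sequence, possibly through unintended copying.

Here, lysate kinases can phosphorylate the factor, speeding its conversion in extract to a hyperphosphorylated form that resists destruction. Your baseline would then sit too high, leaving less room to detect weak inhibitors.

Run a pilot first. Incubate part of the translation with immobilised alkaline phosphatase for 30 minutes at 37°C, and remove the beads on a desalting spin column. Desalt an untreated portion alongside it. Add 2 µL of each to 18 µL of the same extract and compare the total signal remaining. Screen with treated substrate if it is degraded more completely, and otherwise keep your plan.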